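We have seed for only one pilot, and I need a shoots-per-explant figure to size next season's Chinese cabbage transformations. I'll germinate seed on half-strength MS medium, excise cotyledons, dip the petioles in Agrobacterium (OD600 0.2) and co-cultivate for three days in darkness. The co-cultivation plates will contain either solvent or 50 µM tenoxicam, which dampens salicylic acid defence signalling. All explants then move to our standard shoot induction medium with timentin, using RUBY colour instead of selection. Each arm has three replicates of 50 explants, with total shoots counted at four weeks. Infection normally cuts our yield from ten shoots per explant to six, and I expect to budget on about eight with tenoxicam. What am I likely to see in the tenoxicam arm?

I have ten shoots per explant without infection and six with it, so eight assumes that tenoxicam recovers half the loss. That requires salicylic acid signalling to cause much of the loss and the drug to leave regeneration alone. Neither is established here.

The solvent is matched, and darkness and timentin are common to both arms, so these shouldn't create a difference themselves. RUBY draws on tyrosine and could burden strongly expressing tissue, but without selection I expect most shoots to be untransformed. That also means total shoots won't tell me transgenic yield.

What else does tenoxicam do? Weakening defence could permit heavier bacterial growth and more petiole damage before timentin arrives. More directly, I can't treat an oxicam at 50 µM as specific to immunity. This class can disturb membrane trafficking and polar auxin transport in plant cells, and regeneration at a cut petiole depends on auxin redistribution and the cell divisions that follow.

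Could the short exposure make that irrelevant? It lasts only three days out of about four weeks, but those are the first days after wounding, when cells at the cut are becoming competent to form shoots. Transfer removes the drug without necessarily restoring lost initiation sites. So I have two routes to fewer shoots against one uncertain route to more, and better DNA delivery could easily accompany poorer regeneration.

Three replicates of 50 should reveal a large effect, and the solvent arm provides the comparison needed, so the pilot is worth running as designed. I expect the tenoxicam arm to give no more than the infected control's six or so shoots per explant, and quite possibly fewer, though I can't justify an exact figure. I wouldn't budget on eight. I'd provisionally size next season on six without tenoxicam, then replace that with the pilot's measured yield.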